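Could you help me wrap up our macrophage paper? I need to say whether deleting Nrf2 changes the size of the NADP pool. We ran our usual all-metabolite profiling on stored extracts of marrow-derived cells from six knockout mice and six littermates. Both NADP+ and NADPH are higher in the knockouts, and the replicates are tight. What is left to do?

Most people would add the peaks and test the difference, but genotype may affect how these fragile cofactors survive extraction and storage. Tight littermate data can therefore point the wrong way.

First, look for conflicting changes in nicotinamide riboside and pentose phosphate intermediates. Next, culture fresh macrophages, extract for three minutes in cold acidified solvent and neutralize promptly. Quantify both forms that day by targeted LC-MS against fresh standards, using extraction spikes to confirm similar recovery across genotypes. Base the paper's claim on their summed moles per protein.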